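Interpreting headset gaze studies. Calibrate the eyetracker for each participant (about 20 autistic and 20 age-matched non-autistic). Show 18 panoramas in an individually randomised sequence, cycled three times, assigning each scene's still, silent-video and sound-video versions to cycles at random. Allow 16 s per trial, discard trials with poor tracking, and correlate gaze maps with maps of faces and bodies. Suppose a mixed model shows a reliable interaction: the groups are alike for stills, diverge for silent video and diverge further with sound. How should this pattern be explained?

The straightforward reading is that group differences in social attention depend on how much sensory information a scene carries. The groups attend similarly to faces and bodies in stills, separate when motion is added, and separate further with sound.

Repeated viewing could matter, because people may explore the background more once a scene is familiar, and the groups might habituate at different rates. To create this pattern, however, familiarity would have to track condition, as it would if stills always came first and sound videos last. Here, versions are assigned to cycles at random for each scene. Across 18 scenes and about 20 people per group, each condition receives nearly the same mix of first, second and third viewings. Even a group difference in habituation would therefore spread across all three conditions, adding noise without producing an ordered divergence.

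The interaction stands. Differences in looking at faces and bodies between autistic and non-autistic viewers emerge with motion and grow with sound, consistent with an effect of increasing perceptual load.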